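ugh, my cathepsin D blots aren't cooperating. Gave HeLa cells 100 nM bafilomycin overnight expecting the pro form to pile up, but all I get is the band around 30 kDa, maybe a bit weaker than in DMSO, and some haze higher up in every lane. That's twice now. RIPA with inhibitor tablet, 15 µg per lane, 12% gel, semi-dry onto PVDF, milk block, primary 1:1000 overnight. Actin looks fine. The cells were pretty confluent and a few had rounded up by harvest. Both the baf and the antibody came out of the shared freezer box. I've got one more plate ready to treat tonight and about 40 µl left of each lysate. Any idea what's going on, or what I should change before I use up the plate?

My best bet is inactive bafilomycin. Overnight at 100 nM should clearly shift cathepsin D toward the 46 to 52 kDa forms, and shared stocks suffer from repeated thawing. Your 30 kDa band fits the mature heavy chain, which is long-lived and lingers even when processing stops. Use a fresh or recently proven aliquot tonight, or split the plate and wait until you have one.

The next possibility is that the pro form is leaving the cells, since bafilomycin also increases its secretion. Third, the antibody may see the precursor poorly, or the haze may be hiding it. Check that the datasheet shows the upper forms, and borrow another antibody if it doesn't.

Your leftover lysates can narrow this down. Run 15 µg of each on a 15% gel, transfer to 0.2 µm PVDF and probe for LC3B, or just reprobe your old membrane for p62 as a rougher check. No rise in LC3-II points to the drug, while a strong rise points to secretion or detection. Use the rest at about 30 µg per lane on a 10% gel for cathepsin D, with fresh block, more dilute secondary and longer washes. For an answer before tonight, an hour of working bafilomycin should abolish LysoTracker staining in any spare cells.

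If you can spare a day, reseed the plate into six-well dishes and treat at about 70% confluence, with DMSO and bafilomycin for 6 and 16 hours. A little rounding overnight is common. Either way, treat in a low volume of serum-free medium such as Opti-MEM and keep it at harvest. Spin out the cells, concentrate it about 20-fold with a 10 kDa filter, and load amounts matched to cell protein beside the lysates.

If LC3-II rises but neither fraction shows the precursor, change the antibody. MCF-7 conditioned medium is rich in procathepsin D and makes a good positive control.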